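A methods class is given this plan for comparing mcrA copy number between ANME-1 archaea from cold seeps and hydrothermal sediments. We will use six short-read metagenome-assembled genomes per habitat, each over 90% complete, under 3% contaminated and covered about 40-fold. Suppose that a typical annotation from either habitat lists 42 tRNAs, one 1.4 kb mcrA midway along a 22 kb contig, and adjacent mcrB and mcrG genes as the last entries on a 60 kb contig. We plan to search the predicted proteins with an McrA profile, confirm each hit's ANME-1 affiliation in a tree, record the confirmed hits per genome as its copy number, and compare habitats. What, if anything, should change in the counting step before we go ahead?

I start with the tempting reading that one confirmed hit means one copy. A profile should find even fairly divergent McrA proteins, the tree should exclude foreign ones, and 40-fold coverage makes a simple sampling gap unlikely. At 1.4 kb, the gene is somewhat short for mcrA, but easily detectable. However, neither 42 tRNAs nor 90% completeness tells me that this particular locus assembled correctly.

The gene positions trouble me more. Normally mcrA follows mcrB and mcrG in an operon. Here mcrB and mcrG reach the end of one contig, while mcrA lies roughly 10 kb from either end of another, since (22 − 1.4)/2 = 10.3. A single break through a compact operon cannot explain that, because it would leave mcrA near a contig end too.

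Could the only mcrA simply live apart from its partners? Yes, and a misassembly is also possible, although recurrence across genomes argues against a random error. But if mcrG points towards the break, another mcrA could lie just beyond it. Near-identical copies can break short-read assemblies and end up represented only once. Neither a protein search nor a tree can recover the missing copy, so both habitats could score one regardless of any real difference.

I would therefore treat confirmed hits as minimum counts and make two checks before comparing habitats. First, I would remap the reads and compare mcrA depth with single-copy genes in the same genome: two collapsed copies should approach 2 × 40 = 80-fold. Second, I would follow read pairs and the assembly graph beyond mcrG to see whether mcrA has two distinct genomic neighbourhoods, leaving ambiguous genomes unresolved.

I suspect a hidden second copy, without considering it established, but I am confident that annotation counts alone cannot settle the matter.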